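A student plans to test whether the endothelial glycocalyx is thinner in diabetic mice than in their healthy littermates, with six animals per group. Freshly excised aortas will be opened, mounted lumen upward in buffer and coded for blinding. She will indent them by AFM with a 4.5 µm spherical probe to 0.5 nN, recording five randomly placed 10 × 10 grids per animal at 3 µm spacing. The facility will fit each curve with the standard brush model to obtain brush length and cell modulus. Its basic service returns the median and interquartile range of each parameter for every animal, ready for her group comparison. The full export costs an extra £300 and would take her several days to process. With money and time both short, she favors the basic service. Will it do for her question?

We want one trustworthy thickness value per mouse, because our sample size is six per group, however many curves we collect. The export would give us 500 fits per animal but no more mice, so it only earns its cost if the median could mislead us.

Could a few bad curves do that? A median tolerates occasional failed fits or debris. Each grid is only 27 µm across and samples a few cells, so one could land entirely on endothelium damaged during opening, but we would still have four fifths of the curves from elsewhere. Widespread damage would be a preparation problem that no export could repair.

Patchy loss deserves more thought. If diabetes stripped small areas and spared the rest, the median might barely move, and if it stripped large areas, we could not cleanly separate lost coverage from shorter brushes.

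That ambiguity reaches the very claim we want to make. Once uncovered sites exceed half the surface, the median no longer describes the coat at all, and well before that it slides toward the coat's lower values. Two mice with equally thick brushes could thus receive different numbers. The basic service is safe only if nearly every site is covered, and its summaries cannot establish that.

Logic takes us as far as that condition, and it takes experimental data, still sparse, to suggest that it often fails. Excised endothelium commonly has sizable areas with no detectable brush. The model does not return zero there, but reports a short brush on an unusually stiff cell. That pairing lets us recognize those sites, provided we have both values for each curve.

So we should buy the full export, since £300 and several days is little beside twelve mice with an ambiguous result. We will fit a two-component mixture to log length and log modulus, discard the lengths from the short, stiff class, and compare coverage and covered-site length as separate outcomes per animal. Because such a fit always produces two classes, we should confirm that they are distinct and form patches on the grids before trusting them.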